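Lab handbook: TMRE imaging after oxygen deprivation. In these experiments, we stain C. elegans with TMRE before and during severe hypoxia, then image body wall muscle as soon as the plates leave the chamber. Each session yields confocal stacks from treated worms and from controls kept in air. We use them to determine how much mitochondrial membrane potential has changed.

1. Look for bright puncta. After hypoxia, TMRE also stains mitochondrial protein aggregates, even in wild type, so ordinary averaging can hide depolarization.
2. Mask mitochondria generously in background-subtracted single slices, because strict thresholds and maximum projections favor puncta.
3. Detect puncta identically in both groups, enlarge them by one optical resolution width to capture blur, and remove them.
4. Take each worm's remaining median, which resists missed spots, and divide by the same-day control value.
5. Report puncta counts and excluded area separately, since their staining may not reflect potential.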